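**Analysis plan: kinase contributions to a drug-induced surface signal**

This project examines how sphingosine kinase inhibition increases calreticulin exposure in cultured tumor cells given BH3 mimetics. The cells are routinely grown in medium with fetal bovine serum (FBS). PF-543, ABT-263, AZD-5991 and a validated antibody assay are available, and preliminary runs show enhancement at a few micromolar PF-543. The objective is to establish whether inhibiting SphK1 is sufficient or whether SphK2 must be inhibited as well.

**Rationale.** The conventional analysis matches the effective dose to PF-543's cellular potency, which is low nanomolar for SphK1 and about 1.25–2.5 µM for SphK2. It overlooks the sphingosine-1-phosphate (S1P) present in FBS. Cells can obtain this product from the medium while their SphK1 is inactive, so a high dose requirement may wrongly implicate SphK2. Delipidated serum will therefore be the primary condition from the outset.

**Design.** Following 24 hours in complete medium, cultures will be rinsed and assigned to 5% delipidated or 5% ordinary FBS, lot-matched where possible. A submaximal stimulus will be established separately for each, as delipidation may increase sensitivity. Range finding in delipidated serum will start near 0.25 µM ABT-263 plus 0.125 µM AZD-5991. Stimulated and unstimulated cultures will receive a PF-543 dilution series during the same 20–24 hours.

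**Endpoint.** Enhancement will equal the signal from stimulus plus inhibitor divided by that from stimulus alone in the same medium. The primary comparison will use 100 nM. Replication should allow detection of a modest rise, potentially well under twofold. The 5 µM dose will be labeled nonselective.

**Decision rules.**

- Nanomolar enhancement in delipidated serum will support the sufficiency of SphK1 inhibition in that condition.
- A continuing micromolar requirement after lipid removal, with SphK1 inhibition confirmed, will favor SphK2 or off-target activity.
- A micromolar response in ordinary serum, taken alone, will yield no assignment.

**Verification.** Albumin-bound S1P will be returned to delipidated medium at the concentration measured in ordinary medium. Masking predicts that this will suppress nanomolar enhancement. Genetic confirmation, including SphK1 overexpression, will also use delipidated serum. Micromolar ABC294640 is excluded as a selective control because it engages SphK1 as well as SphK2.

**Limitations.** S1P masking is plausible but unproven, with support from a single cell line. Delipidation removes additional lipids and may change unbound drug concentrations. Nanomolar efficacy will not be assumed to hold in vivo.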